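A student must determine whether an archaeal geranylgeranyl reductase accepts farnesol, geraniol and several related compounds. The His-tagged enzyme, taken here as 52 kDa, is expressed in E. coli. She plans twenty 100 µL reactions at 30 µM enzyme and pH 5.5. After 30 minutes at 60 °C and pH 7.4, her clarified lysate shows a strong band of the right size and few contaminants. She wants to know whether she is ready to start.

Product formation reflects substrate preference only if the enzyme remains soluble and active under the reaction conditions.

Question 1. Does her gel show that the preparation is ready?

It does not, because it describes the sample at pH 7.4. After heat enrichment, this reductase can largely precipitate at pH 5.5, so compounds it accepts may appear unreactive. She should use unheated, affinity-purified enzyme, which tolerates the shift, even though she has no need for high purity. The evidence is qualitative and confined to this enzyme, and the mechanism is unknown.

Question 2. How should she prepare enough enzyme?

Using mg = µM × mL × kDa / 1000, she needs 30 × 2 × 52 / 1000, or about 3.1 mg. Budgeting roughly 0.15 mg per mL of optimized autoinduction culture, she should grow about 30 mL to leave a margin.

She lyses the cells with 1 mg/mL lysozyme and 0.1 mM PMSF in 0.1 M Tris pH 8.0 for an hour at 37 °C. She clarifies the lysate, binds it to cobalt resin and washes with neutral buffer. She then elutes in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, because elution at pH 5.5 recovers less. EDTA carries over stripped metal and would not suit an enzyme requiring chelatable metals. Imidazole at about 240 mM also works, but can disturb product derivatization and recovery unless removed.

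Question 3. When should she acidify, and how will she know it worked?

She acidifies while combining 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Fresh dithionite at 65 mM starts the reaction, which runs for 80 minutes at 37 °C. She measures the final pH because the eluate buffers too. Before committing the batch, she holds one aliquot under those conditions, centrifuges it and compares both fractions by SDS-PAGE. She proceeds if the enzyme stays in the supernatant and a known substrate is reduced.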